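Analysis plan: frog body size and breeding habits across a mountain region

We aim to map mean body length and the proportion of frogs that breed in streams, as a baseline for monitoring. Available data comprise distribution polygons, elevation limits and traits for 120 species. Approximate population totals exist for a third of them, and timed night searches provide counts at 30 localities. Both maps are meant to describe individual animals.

The primary analysis will weight species equally. Dividing population totals by range area could let locally rare frogs dominate, adding substantial error to remove a bias that is small whenever abundance and traits are weakly related.

We will clip survey-season ranges by elevation and stack all 120 species on an equal-area grid. For S species in a cell, we will report summed log length divided by S, and stream breeders divided by S.

Within localities, we will test log abundance against log length by correlation and against breeding habit by analysis of variance. Strong relationships will flag likely bias.

At widely spaced, withheld localities, observed values will be Σnt/Σn, where n is frogs per search hour and t is log length or a stream-breeding indicator. We will regress mapped on observed values and report R² and slope, anticipating flattened gradients. Density weights will replace the default for a metric only if they validate better, including on identical species sets.

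Because support comes chiefly from winter birds, both maps remain provisional until validated.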